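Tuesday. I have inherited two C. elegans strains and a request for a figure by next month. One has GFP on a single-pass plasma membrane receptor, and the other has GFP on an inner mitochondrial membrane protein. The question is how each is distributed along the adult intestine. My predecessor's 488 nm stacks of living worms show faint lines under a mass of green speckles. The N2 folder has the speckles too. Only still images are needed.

If N2 has them, the speckles are gut autofluorescence, and more gain won't improve my contrast. My instinct says that cooking worms would ruin GFP, but a quick 95°C fixation can leave it fluorescent while nearly wiping out the granule signal.

What decides this is where each tag lives. The receptor spans the plasma membrane, so it should hold up. The other is membrane-bound too, but mitochondrial reporters fare badly even in the inner membrane. That strain stays alive, as would anything soluble, peripherally attached or inside the nucleus.

I'll rinse receptor worms and N2 in S medium, skip levamisole, and add about 1 ml of 95°C water to each pellet. I'll try 5, 20 and 60 seconds, cool immediately, and take the shortest that clears N2.

This rests on sparse evidence, so I want live siblings imaged that afternoon with nothing changed on the microscope. Between granules, the receptor must match in both arrangement and brightness. I also mustn't mistake a heat-rounded lumen for a phenotype.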